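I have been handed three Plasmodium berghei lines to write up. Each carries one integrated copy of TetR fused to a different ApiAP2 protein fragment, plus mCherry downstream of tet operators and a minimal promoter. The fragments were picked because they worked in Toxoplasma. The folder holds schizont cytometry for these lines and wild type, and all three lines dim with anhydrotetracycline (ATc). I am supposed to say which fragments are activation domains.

There is no line here carrying TetR by itself. In P. berghei, bare TetR can drive this sort of reporter, and ATc would shut that off too. An inert fragment could therefore give exactly these plots, however often I repeated the run. The Toxoplasma results only tell me that the fragments were worth trying.

I need a single-copy TetR-only line with the same locus, promoters and mCherry cassette. After checking by western blot that the TetR proteins are at similar levels, I will run everything side by side, with and without ATc, gating schizonts on DNA content. From the untreated means I will calculate (fusion − wild type) / (TetR-only − wild type). If the denominator is close to zero, I will use fusion minus TetR-only.

A fragment counts as active only if it significantly exceeds that control across independent experiments. A ratio near one means no detectable contribution. Until the line exists, my draft will say that expression is ATc-repressible and that each fragment's contribution is undetermined.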